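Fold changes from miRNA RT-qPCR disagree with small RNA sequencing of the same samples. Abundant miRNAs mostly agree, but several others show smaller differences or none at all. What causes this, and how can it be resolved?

Most often, the discordant miRNAs are near the detection limit of one method, or the two methods are counting different molecules. These are the causes I would check, in order.

1. Low abundance distorts both measurements. Background flattens qPCR differences above roughly Ct 32 to 35, while a few dozen reads can exaggerate sequencing fold changes. Increase RT input only while ΔCt against the reference stays constant, aim for signal at least five cycles ahead of the negative controls, and use shrunken fold changes from DESeq2.

2. The assay may detect related miRNAs. An abundant, unchanged family member can hide a real change in its relative. Test synthetic versions of each, and switch to a more selective assay, such as one with LNA primers, if they cross-react.

3. The change may be in an isomiR. Stem-loop and poly(A)-based assays both cross-detect variants differing by one or two nucleotides at the 3' end, so unchanged variants can mask a changing one. Recount the reads by variant, checking the arm too. Target the dominant variant, and rely on sequencing for variant-specific changes.

4. Precursors or DNA may add constant signal. Stem-loop assays can detect DNA encoding the precursor, which matters mainly after plasmid transfection and possibly for scarce targets. Most of that signal needs reverse transcription, so a clean no-RT control doesn't exclude it. Compare DNase-treated and mock-treated aliquots, and treat all samples if ΔCt rises. Precursor signal calls for gel selection of the mature fraction.

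5. Normalization or library preparation may differ. A shifting reference moves all targets in one direction, so it is less likely here, but use the same two or three stable miRNAs for both datasets. Ligation bias largely cancels in fold changes unless library batches differ between groups.

Start with the existing data by plotting the disagreement against read count and Ct, then inspecting the reads for each outlier. Next, run a fourfold RNA dilution series through RT, with no-RT and no-template controls. Each step should add about two cycles, and a plateau reveals background or inhibition. Carried-over DNA dilutes with the RNA, so it can pass this test.

If an important miRNA remains unresolved, use droplet PCR for scarce targets, or resequence with randomized adapters and UMIs. Confirm it in independent samples as well, because hits selected for large changes usually shrink on retesting.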